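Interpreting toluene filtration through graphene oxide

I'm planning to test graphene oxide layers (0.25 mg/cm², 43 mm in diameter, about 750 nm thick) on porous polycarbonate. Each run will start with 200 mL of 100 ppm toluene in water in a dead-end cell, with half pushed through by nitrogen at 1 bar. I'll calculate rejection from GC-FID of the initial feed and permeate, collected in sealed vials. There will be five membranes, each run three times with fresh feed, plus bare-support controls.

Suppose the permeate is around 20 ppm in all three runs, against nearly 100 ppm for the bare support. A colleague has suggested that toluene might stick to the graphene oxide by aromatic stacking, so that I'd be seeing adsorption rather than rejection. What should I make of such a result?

GC-FID tells me only how much toluene reaches the vial, so I need to ask whether a membrane that rejected nothing could still give 20 ppm.

I'll start with adsorption. The layer covers about 14.5 cm² and weighs 3.6 mg. Removing 80 ppm from 100 mL takes 8 mg of toluene per run, or 24 mg over three runs, nearly seven times the layer's mass. Even a generous capacity, roughly a few hundred milligrams per gram, would hold only about 1 mg. An adsorbing layer would also saturate, sending the permeate towards 100 ppm.

Evaporation could also remove toluene, and the faster bare-support run might understate that loss. But with an air-to-water partition ratio of roughly 0.27, losing 80% would need about fifteen volumes of gas per volume of liquid. A closed cell and sealed vials make that unlikely, although headspace loss could inflate the figure somewhat.

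I would therefore read this as real rejection, about 80% relative to the initial feed, with adsorption a minor contributor. For your colleague, I'd assay the retentate: rejection should concentrate it towards 180 ppm, less any headspace loss, whereas adsorption alone could never raise it above 100 ppm.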